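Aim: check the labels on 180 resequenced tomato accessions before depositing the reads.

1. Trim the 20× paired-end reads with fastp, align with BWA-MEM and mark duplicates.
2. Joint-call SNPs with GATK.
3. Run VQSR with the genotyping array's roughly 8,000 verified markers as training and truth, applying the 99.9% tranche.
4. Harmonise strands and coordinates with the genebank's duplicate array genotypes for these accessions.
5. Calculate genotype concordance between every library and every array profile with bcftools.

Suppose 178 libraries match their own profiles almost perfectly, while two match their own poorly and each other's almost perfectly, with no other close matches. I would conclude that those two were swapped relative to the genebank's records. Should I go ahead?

Could anything other than a swap give us this reciprocal pattern? We can start with VQSR, which grew up around human data and relies on plenty of trusted variants to learn what good calls look like. Roughly 8,000 markers make a thin training set, probably biased towards easily mapped sequence, so the model could fit poorly or misjudge variants in wild introgressions. That would matter for a genome-wide catalogue. Here, though, we compare only array sites, and the 99.9% tranche retains nearly all of those that were called.

Using the array for both training and checking might look circular. However, VQSR uses marker positions and site-level quality annotations, without being told which accession should carry which allele. It filters sites and does not rewrite genotypes, so it cannot push a library towards a particular profile.

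Next comes tomato itself. Fingerprinting depends on individuals being distinguishable, and a selfing crop with a narrow genetic base can contain nearly identical accessions. But we have compared every library with every profile, and these two match their own poorly, each other's almost perfectly, and nothing else closely. The markers evidently separate them. Variation within a seed lot or contamination might spoil a match, but would hardly create two clean reciprocal ones. Strand or coordinate errors would affect the panel broadly, whereas 178 libraries agree with their records, and 20× coverage is ample for these mostly homozygous calls.

The comparison cannot tell us whether the exchange happened in seed handling, library preparation or the genebank's own genotyping. Your wording already allows for that, because it claims only a swap relative to the genebank's records.

I would go ahead as planned and conclude that the two were swapped relative to those records. I am very confident in that reading, as the risk of these steps manufacturing such a pattern is very small.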